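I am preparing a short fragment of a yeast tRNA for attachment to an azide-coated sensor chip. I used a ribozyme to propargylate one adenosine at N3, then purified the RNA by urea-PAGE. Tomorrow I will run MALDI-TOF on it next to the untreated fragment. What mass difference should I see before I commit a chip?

Look for +28 Da in the purified RNA, and compare a fresh crude aliquot, which should read +38 Da. During denaturing gel purification, the modified ring opens to a formamide (+56 Da) and then deformylates, so expecting either heavier mass could suggest failure. N3-methyl and N3-allyl adducts convert only partly.

Your resulting aminoimidazole is easily missed at 260 nm in digests, but it still clicks. Confirm this with copper-catalysed biotin azide coupling and a gel shift. The responsible purification step is unknown, so check all three masses after other workups.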